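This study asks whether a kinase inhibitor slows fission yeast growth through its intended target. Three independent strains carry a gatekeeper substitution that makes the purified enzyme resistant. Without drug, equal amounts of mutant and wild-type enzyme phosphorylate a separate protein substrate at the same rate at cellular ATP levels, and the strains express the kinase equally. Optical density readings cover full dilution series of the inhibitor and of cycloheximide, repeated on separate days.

The analysis will use the ordinary ratio, R = EC50(mutant)/EC50(wild type). That ratio can mislead when a weakened mutant makes cells depend on a backup kinase that the compound also inhibits. This allele phosphorylates its substrate normally, so there is no deficit to cover, and backup-directed compounds are unnecessary. We will average log R across days and back-transform the mean and its 95% confidence limits. A ratio clearly above one, without a matching cycloheximide shift, will support on-target action. A narrow interval around one will point to another target limiting growth.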